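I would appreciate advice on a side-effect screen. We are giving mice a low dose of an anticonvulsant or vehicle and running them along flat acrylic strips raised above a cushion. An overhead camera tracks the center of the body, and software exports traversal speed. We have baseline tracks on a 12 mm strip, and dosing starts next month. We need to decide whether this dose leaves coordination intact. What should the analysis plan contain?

Add a side camera before you dose. Your tracker follows a moving point, and a slightly unsteady mouse may lie down, grip the edges and move that point along at an ordinary speed. You need to see its belly and hind paws.

First, pilot strips of 12, 10, 8 and 6 mm with untreated mice to make sure they cover easy through difficult. An effect could be confined to the middle widths or to the last. Train for two days and film three passes on each, starting wide.

Second, and most important, have someone unaware of treatment categorize every pass under rules written in advance. Walking means stepping on the upper surface with the belly lifted. Crawling means dragging the belly or gripping the edges. Failing means falling, jumping or slipping badly enough to need rescue.

Third, compute walked passes divided by attempted passes for each mouse and width, leaving failures in. Build a two-by-two table of treatment against whether the mouse walked most passes. Apply Fisher's exact test at each width, with a cutoff of 0.05 divided by four.

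Fourth, present time and hindlimb slips for the middle 70 cm under each style. Do not drop the crawlers, who may be the most affected. Their slip counts might also be low simply because they are holding on.

Fifth, weigh the animals and test wire hanging for other explanations. Seek confirmation on a horizontal ladder by scoring short steps, coordination between limbs and CV2, which averages 2|b − a|/(a + b) across successive step times a and b.

Masking is documented in one mutant line, with mixed findings elsewhere, so check it for your drug by comparing crawled and walked times at equal width. Describe the dose as causing no detected impairment only if style, failures, slips and times all resemble vehicle on demanding strips.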